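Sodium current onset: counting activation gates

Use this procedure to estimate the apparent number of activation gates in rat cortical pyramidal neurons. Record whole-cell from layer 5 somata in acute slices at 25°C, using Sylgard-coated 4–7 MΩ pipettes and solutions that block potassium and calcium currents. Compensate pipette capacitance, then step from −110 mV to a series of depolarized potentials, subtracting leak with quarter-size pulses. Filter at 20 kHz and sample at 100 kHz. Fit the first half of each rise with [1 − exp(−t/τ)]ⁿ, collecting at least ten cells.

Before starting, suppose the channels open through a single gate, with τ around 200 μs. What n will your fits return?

Expect n well above 1, plausibly 2 or more and varying between cells, even though there is only one gate.

The fit assumes that the membrane reaches the command voltage almost instantly. That is nearly true of an excised patch, but here a whole neuron must charge through the pipette. A 4–7 MΩ pipette gives roughly 10–20 MΩ of access resistance. With roughly 30–100 pF of somatic and nearby dendritic membrane, the charging time constant is about 0.3–2 ms, longer than the 200 μs being measured. Pipette capacitance compensation does not shorten this, and leak subtraction only hides the transient.

Starting from −110 mV, the voltage takes time to reach the activation range and is still rising as channels open. The resulting sigmoid onset is fitted as extra gates. Nanoampere currents and poorly clamped axonal channels add regenerative distortion, and ten cells will not average the bias away.

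Use nucleated or outside-out patches instead, which charge in roughly tens of microseconds or less, and correct time zero for filter delay.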